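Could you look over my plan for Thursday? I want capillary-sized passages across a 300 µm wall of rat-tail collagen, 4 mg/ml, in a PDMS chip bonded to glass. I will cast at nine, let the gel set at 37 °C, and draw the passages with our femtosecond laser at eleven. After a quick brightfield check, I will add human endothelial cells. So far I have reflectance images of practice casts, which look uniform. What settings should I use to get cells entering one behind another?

The two hours between casting and writing are what concern me. Your laser will open each passage by cavitation, in which a bubble pushes the collagen aside. Newly set collagen closes again as that bubble collapses, probably because its network is still too weak. Gas can linger for tens of seconds to two hours, so your brightfield check could approve passages that are about to vanish. Move the casting to Wednesday.

1. Coat the glass and PDMS with aminosilane and then glutaraldehyde, so that the wall stays attached.
2. Cast, set at 37 °C, and keep the chips hydrated for about 24 hours. Include a spare.
3. On Thursday, calibrate on the spare. Begin with 800 nm, 1.2–1.4 W and a 40×, 0.8 NA water objective. With those optics fixed, dose follows power divided by scan speed. Cavitation may start around 2 × 10⁵ J/cm², but locate your own threshold. Expect tracks of a micron or less below it and lumens of roughly 8–10 µm above it.
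4. Repeat this at each depth you need, since horizontal channels get narrower between 50 and 200 µm down.
5. Write at about 8 µm and tune for your cells. Tighter passages discourage entry, while 12 µm ones connect better but let several cells in together.
6. Once every bubble has gone, measure cross-sections by confocal reflectance.
7. Flow fluorescent beads of about 0.5 µm across the wall, and only then seed, because cells would block them. If passages have shut, check the casting time before suspecting clogs or adding pressure.

The one-day wait rests on qualitative evidence in collagen like yours, and the minimum is unknown. If you need a faster schedule, write the same pattern in gels of several ages and take the youngest that reliably stays open and carries beads after the gas clears.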